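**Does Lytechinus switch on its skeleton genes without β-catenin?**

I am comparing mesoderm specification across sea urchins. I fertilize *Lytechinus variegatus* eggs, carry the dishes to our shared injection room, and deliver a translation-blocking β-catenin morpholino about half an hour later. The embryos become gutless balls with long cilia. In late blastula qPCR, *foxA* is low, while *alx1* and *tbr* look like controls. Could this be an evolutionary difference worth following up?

**Best answer**

Data like these can arise when an embryo makes the protein it needs before the morpholino arrives. Fertilization sets off a burst of β-catenin translation, and a morpholino leaves finished protein alone. That supply probably persists longest in the skeletogenic micromeres. In *Paracentrotus lividus*, about 20 minutes of translation is enough to activate skeletogenic genes at roughly control qPCR levels, although they do require β-catenin. Embryos become animalized whether the block precedes that burst or follows it, so your gutless balls cannot settle the matter.

The essential change is to inject before adding sperm.

1. Divide one female's eggs into controls, eggs injected before fertilization, and zygotes given the same dose at your usual time.
2. Collect each group at late blastula to assess activation and at mesenchyme blastula to assess maintenance. Stage by the controls, since hours will differ between species.
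3. Measure *alx1* and *tbr* alongside *foxA* and *gcm*. A fall of more than twofold in the last pair shows that the morpholino is active, though it does not show that the earliest input is gone.
4. Examine *tbr* by in situ hybridization. Normal bulk levels can conceal fewer, scattered cells that stay in the epithelium.
5. Compare the injection times. If skeletogenic expression disappears only after egg injection, it depends on β-catenin and brief production suffices. If it survives an effective block established before fertilization, you have a reason to pursue a species difference.

Do not assume that 20 minutes holds for your animal. That figure rests on lightly replicated work with a light-released morpholino in one species, and extending it to direct injection is an inference. To calibrate your own window, load eggs with morpholino paired to a complementary photocleavable oligonucleotide and release it with 365 nm light at successive times. Include light-only and unirradiated injected controls, and confirm that release before fertilization mimics plain morpholino and silences a target-site reporter. The earliest release giving normal expression is an upper bound on the production time needed.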